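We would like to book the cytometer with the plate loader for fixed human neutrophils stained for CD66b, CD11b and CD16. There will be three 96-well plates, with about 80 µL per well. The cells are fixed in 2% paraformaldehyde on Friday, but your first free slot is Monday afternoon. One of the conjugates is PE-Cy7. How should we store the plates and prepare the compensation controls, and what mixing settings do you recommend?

Monday afternoon should be fine, provided the cells don't spend the weekend in fixative, which degrades PE-Cy7 and increases autofluorescence. On Friday, stain first, fix for 15 to 20 minutes in the dark, wash twice and resuspend in PBS with 1% BSA and 2 mM EDTA. Seal the plates, wrap them in foil and keep them at 4°C without freezing. Storing in 150 to 200 µL limits drying, and you can spin at about 500 g for 5 minutes and resuspend in 80 µL on Monday.

Make single-stain controls on Friday with the same antibody vials, then fix, wash and store them alongside the plates so that the tandem ages equally. Capture beads work well, provided they bind your antibodies' species and are at least as bright as the samples. Include unstained beads and unstained fixed neutrophils. A sample stained with everything except PE-Cy7 helps with gating, while the PE-Cy7 single stain will reveal breakdown as extra signal in the PE channel. Calculate fresh compensation on Monday.

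For mixing, start with three mixes of 40 µL at about 100 µL per second, then acquire 40 to 50 µL at 1 µL per second with a 200 to 400 µL wash between wells. These settings suit a syringe-style loader such as the BD HTS, so check the dead volume on the instrument you book. Keeping the mix volume to half the well volume avoids bubbles. If the loader uses a shaker, use its 96-well preset and repeat every few wells. U-bottom plates are a good choice for either.

Neutrophils settle and clump, so resuspend each plate with a multichannel just before loading and leave the others cold and dark. Allow about 90 minutes per plate, plus 30 minutes for setup. If that exceeds the slot, resuspend in a slightly smaller volume or raise the flow rate, checking on spare wells that the populations stay tight.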